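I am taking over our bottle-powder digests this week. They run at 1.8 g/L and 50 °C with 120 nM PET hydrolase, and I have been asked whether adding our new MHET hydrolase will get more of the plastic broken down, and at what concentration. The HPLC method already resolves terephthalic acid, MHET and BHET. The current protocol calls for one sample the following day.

I should test 0, 20, 40, 60 and 120 nM helper, sampling twelve-hourly for at least two days. Free helper can cost speed immediately, even at low concentrations, while easing MHET inhibition repays that cost only late. Tomorrow's sample alone could show conversion sinking with dose as purity improves, and miss an intermediate winner near 48 hours.

I will total the three products in moles, normalize to the same hour's zero-helper tube, and pick the concentration at our intended harvest. Labs disagree about this effect, so I will check with a repeat series.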